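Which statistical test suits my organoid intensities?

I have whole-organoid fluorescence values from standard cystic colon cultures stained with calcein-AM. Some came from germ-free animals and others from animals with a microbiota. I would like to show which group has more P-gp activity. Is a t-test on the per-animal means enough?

Best answer: People usually equate brighter with less efflux, but that assumes equal dye activation and a pump facing the medium. Microbes can upregulate the activating carboxylesterases as well as P-gp, letting signal and pumping rise together, and apical-in cysts keep what they export. No test on those means reveals which group pumps more.

Report intensity alone, noting that hydrolysis and efflux are confounded. Then compare tariquidar-sensitive, bidirectional digoxin transport across tight, polarized monolayers. Support for the esterase explanation is thin, so also assay calcein-AM cleavage in your own lysates.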